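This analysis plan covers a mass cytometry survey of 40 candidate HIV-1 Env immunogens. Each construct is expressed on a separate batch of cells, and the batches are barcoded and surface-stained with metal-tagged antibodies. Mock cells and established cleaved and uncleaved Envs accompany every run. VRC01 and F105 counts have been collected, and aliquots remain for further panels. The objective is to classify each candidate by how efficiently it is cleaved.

Classification will rest on two separate endpoints: PGT151 binding and non-neutralizing binding, each relative to expression. VRC01/F105 will exclude no candidate. Glycan shielding can reduce both counts to background on well-expressed, cleaved trimers, and sensitivity to VRC01 neutralization does not guarantee staining.

Expression will be read with 2G12 and PGT121, allowing for loss of either epitope. Potentially competing antibodies will go in separate aliquots. For titrated PGT151, PGT145, F105, b6 and 39F, we will divide untransformed, mock-subtracted counts by mock-subtracted marker counts. Reference Envs sharing that denominator will fix the decision limits.

Strong PGT151 with weak non-neutralizing binding will be classed as provisionally cleaved. Strong non-neutralizing binding will be classed as uncleaved or open, and expression without either as indeterminate. PGT145 will count only as support.

Because the supporting evidence is confined to related clade B Envs, provisional and indeterminate candidates will be compared with their cleavage-defective counterparts. Final calls will require predominantly gp120 in plasma membrane Env precipitated with a cleavage-independent antibody.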